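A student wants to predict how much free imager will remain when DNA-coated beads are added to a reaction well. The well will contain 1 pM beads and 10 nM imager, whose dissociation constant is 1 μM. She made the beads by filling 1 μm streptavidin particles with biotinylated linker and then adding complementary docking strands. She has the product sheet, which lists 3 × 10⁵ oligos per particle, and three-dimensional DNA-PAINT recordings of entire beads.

**Which input needs measuring first?**

She needs the number of sites that imagers can reach. This preparation can leave hundreds per bead, about a thousandth of capacity. That expectation rests on one product, so she should check hers. A bulk DNA assay would also count unreachable strands.

**How does she obtain it?**

She isolates each bead's localizations and merges those in consecutive frames into binding events, keeping spatially distinct groups apart. She simulates her recording for different site numbers N, using the origami on-rate and her imager's off-rate, and finds the N matching each bead's event total E. Roughly, N = E/(k_on × c × t), with c and t taken from the recording. N should survive halving the movie or changing c, and noncomplementary beads should be nearly silent.

**How does this change the prediction?**

With few sites occupied, the free fraction is 1/(1 + S/K_d), where S is mean N times bead concentration. Capacity gives S = 300 nM and 23% depletion. If N were 300, depletion would be 0.03%. Her K_d must use the same assumed on-rate.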